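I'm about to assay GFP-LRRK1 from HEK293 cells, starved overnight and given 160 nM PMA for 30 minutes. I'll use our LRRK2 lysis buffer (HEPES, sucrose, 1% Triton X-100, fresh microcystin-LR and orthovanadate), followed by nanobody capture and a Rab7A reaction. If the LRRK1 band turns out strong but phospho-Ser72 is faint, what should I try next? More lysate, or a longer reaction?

Many would blame phosphatases in the lysate, but you're already adding fresh inhibitors. Notice instead that both of your fixes assume the captured enzyme is healthy, although its buffer was chosen for a different protein. Even close relatives can differ in what they tolerate, and a tag will still bind its beads when the enzyme attached to it has largely stopped working.

A strong band with little product would fit that picture. Scaling up would just collect more impaired kinase, and you might end up deciding that your construct is poor.

Change the detergent first. Although routine for LRRK2, 1% Triton leaves immunoprecipitated LRRK1 with low activity at normal yield. It may dissociate an active multimer, but that is conjecture. With 0.3% CHAPS or 1% digitonin, activity is nearer that of recombinant protein.

This hasn't been widely replicated, so split matched dishes between Triton and 0.3% CHAPS, wash without Triton, and include recombinant and kinase-inactive LRRK1. Calculate (phospho-Rab7A / total Rab7A) / LRRK1 signal, which should be higher with CHAPS. Judge by those bead reactions and not by raw lysate bands, since CHAPS extracts only about half as much total and phosphorylated Rab7A.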